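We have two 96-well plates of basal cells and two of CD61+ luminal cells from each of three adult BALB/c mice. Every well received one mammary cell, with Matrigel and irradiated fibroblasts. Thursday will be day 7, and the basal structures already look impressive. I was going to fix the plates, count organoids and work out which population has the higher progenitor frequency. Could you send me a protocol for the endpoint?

Keep the cells alive, because you need to test what each well can grow, especially the wells that look empty. Luminal clones tend to be small, and inspection can miss about half of the productive ones while catching most basal ones. Your count could therefore show a frequency difference where none exists.

1. On Thursday, record whether each well has a visible structure.
2. Harvest all wells, keeping them separate. Incubate in 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette to dissociate.
3. Move each harvest into adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Include 10 µM Y-27632 and use 5% oxygen, or you will underdetect basal colony-forming cells.
4. Plate everything from wells with little or nothing visible. Dilute large clones to countable densities and note the fraction used.
5. Count epithelial colonies after 6–7 days. Any colony makes the source well positive.
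6. For each mouse and population, calculate frequency as positive wells over assayed wells.
7. Separately, calculate each positive clone's output as colonies over fraction plated. Show medians and distributions, as values will span orders of magnitude.
8. Tabulate Thursday's scores against the colony results. Also check whether your conclusion survives requiring several colonies, since an undivided founder could give one.

If twelve plates are too many, randomly sample both visible and blank wells from each population. Frequency is then v × a + (1 − v) × b, where v is the visible fraction and a and b are the positive proportions of visible and blank wells. Measure these yourself instead of simply doubling the luminal count.

Culture may awaken latent potential, so add a colony assay of freshly sorted cells if you care about pre-existing activity. Calling any of these cells stem cells would require transplantation.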